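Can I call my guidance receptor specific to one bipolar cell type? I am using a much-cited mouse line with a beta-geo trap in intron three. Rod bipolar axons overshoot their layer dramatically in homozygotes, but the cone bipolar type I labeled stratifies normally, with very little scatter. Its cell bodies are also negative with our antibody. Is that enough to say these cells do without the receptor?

Not yet. Splicing around a trap can leave enough function to spare a whole cell type, however dramatic the other defects are.

Cross males carrying an early, essential floxed exon to Sox2-Cre females, backcross away Cre, and intercross. Verify protein loss on a validated western blot, then compare both cell types in deletion, trap and wild-type mice at matched age and background.

Recheck expression across development with a tagged allele, imaging whole cells, since cell body staining can miss protein in processes. Meanwhile, report that no defect was detected with this allele.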